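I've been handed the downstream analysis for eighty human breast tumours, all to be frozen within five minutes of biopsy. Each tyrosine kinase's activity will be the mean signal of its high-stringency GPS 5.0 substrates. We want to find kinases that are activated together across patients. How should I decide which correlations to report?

Delayed freezing is the standard worry with tumour phosphorylation, but our collection is fast and uniform.

More troubling is that I'd be correlating averages that may share ingredients. Those correlate by construction, and keeping only top-rated ingredients makes it worse if every recipe rates the same ones highest.

My ingredients are phosphosites, and well-studied ones may score highly for many kinases. I could announce crosstalk between families when I had merely averaged the same measurements twice.

That explanation is tentative, but GPS 5.0 tyrosine sets really do overlap more at the strict 4% false-positive rate than at 15%, across distant families. Before correlating anything, I'll compute pairwise Jaccard indices at 15%, 9% and 4%, and check whether kinases per site at 4% increase with database listings. I'll use the adequately covered cutoff with fewest kinases reaching about 0.5, which I expect to be 15%. Kinases still above that mark get merged, and I'll report a correlation between the others only if it survives dropping their shared sites.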